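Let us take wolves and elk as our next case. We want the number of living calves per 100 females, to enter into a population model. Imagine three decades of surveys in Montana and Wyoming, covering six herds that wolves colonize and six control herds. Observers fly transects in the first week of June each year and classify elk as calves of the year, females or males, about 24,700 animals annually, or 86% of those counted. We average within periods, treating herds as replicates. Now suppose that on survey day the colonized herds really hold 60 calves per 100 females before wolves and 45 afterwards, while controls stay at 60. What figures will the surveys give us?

A calf must be seen before it can be classified, so the first step to examine is the date. Elk calving peaks around late May and early June. For their first two or three weeks, calves spend most of their time lying hidden, apart from their mothers. Nearly all living calves are therefore at the hiding stage during these flights.

The aircraft also does more than carry observers. Its noise tends to make adults stand or move, while a newborn responds to disturbance by flattening and freezing. Sagebrush and timber then conceal a small spotted calf far better than a cow. Missing most calves is entirely plausible.

Classification is a smaller concern. A visible June calf is hard to mistake for an adult, and confusing some yearling males with females would shift the denominator only modestly. However, the 86% classified refers only to animals counted, and says nothing about those never seen. Averaging preserves the bias, and control herds share it without revealing it.

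If calves are detected one third as readily as females, purely as an illustration, colonized herds will read 20 before wolves and 15 afterwards, with controls at 20. The 25% relative decline survives only if detectability stays constant, which could fail if wolves push mothers into cover.

The surveys will thus give figures well below 60, 45 and 60, probably with a compressed absolute decline, and these should not enter the model as living calves per 100 females. The exact shortfall requires a detection estimate, for example from marked calves. Otherwise, flights should move to July or later, when calves follow their mothers, with recruitment defined at that age.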